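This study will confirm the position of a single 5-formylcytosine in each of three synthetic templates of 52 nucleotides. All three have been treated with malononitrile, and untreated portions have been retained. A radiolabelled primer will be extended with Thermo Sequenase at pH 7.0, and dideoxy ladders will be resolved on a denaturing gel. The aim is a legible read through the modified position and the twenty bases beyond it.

Reactions will contain 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. Although the adduct reads as T in conversion assays, extra dATP would obscure these ladders: both purines are inserted opposite it, and A insertion causes pausing in every lane. Favouring G improves read-through.

Because the supporting evidence is qualitative, we will first compare stalled and full-length product in a terminator-free lane. Strong pausing will prompt a lower dATP:dGTP ratio, with each ddNTP scaled to its dNTP, unless dATP shortage creates new stops. Bands matching this background will not be called.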